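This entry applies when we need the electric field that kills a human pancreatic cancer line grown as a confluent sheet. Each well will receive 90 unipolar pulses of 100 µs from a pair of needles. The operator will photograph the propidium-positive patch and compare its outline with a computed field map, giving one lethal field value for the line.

In mouse colon carcinoma monolayers, such trains make thin cathodes bubble, and lesions can contract after peaking at 2–4 hours. This isn't established for pancreatic cells, and labs report differing results, so include step 5.

1. **Fit a 1.2-mm cathode and a 0.5-mm anode**, both hollow stainless steel, with centers 2.2 mm apart. The extra width is there to prevent gas, which the map omits.
2. **Pulse separate wells at two voltages.** Borders 0.3–1 mm from the anode are workable.
3. **Add 75 µM propidium at 2–4 hours.** A patch that contracts overnight would inflate the threshold.
4. **Measure from anode center to border**, perpendicular to the electrode axis. Field scales with voltage, so multiply this geometry's 1-V field there by the voltage applied.
5. **Verify both choices for this line.** Watch thin and wide cathodes during the highest-charge train, and compare separate early and 24-hour replicates with unpulsed controls.

If gas remains, try a wider cathode. If lesions grow, stain later. If they shrink beyond well-to-well scatter, keep the early reading and confirm death with an independent viability assay.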